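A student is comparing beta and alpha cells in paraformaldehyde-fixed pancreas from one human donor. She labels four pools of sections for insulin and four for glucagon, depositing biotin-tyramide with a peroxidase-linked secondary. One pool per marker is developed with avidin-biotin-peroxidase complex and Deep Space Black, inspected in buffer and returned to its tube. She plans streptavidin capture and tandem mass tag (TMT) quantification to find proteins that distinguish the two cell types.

Question 1. How many pools should she process?

She should process all eight. Setting the developed pools aside for fear of blocked biotin would cost precision. Standard error follows 1/√n, so using three per marker instead of four raises it by about 15%. With one donor, these are technical replicates either way.

Question 2. How can tissue already coated with avidin bind the beads?

The biotin is covalently attached, whereas avidin probably unfolds and lets go in hot detergent. She should sonicate each pool in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate and hold it at 99 °C for an hour. She then clarifies, matches protein input, reduces, alkylates and captures at 2% SDS. Each on-bead digest receives a randomized channel.

Question 3. What would justify keeping them in the final analysis?

They should group with their own marker in principal component analysis and a clustered heatmap. She needs to look, because support for this practice is thin and comes from mouse brain. A consistent shift exceeding the differences among unstained pools calls for a staining covariate or exclusion.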